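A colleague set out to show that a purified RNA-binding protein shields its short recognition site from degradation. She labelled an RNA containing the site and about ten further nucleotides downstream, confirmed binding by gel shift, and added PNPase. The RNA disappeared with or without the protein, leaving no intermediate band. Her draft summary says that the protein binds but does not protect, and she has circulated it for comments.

That conclusion is premature. Once engaged on a downstream tail, PNPase may dislodge a bound protein and consume its site. She should repeat the digest on RNA terminating in a 3′ hydroxyl within one nucleotide of the site, then measure intact RNA against a protein-only control. Even partial survival counts if it is dose-dependent and absent with BSA or nonbinding RNA. Tails do not defeat every protein, and the evidence is slim and mixed, so she should rerun both designs together. Locating the boundary calls for a separate tailed substrate and an enzyme such as Dis3.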